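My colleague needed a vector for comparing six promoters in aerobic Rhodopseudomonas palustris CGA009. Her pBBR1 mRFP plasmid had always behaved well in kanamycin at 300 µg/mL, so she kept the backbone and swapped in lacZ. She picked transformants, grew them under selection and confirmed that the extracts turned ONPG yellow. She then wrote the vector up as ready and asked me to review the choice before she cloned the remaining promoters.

I would switch to a gentamicin marker, selected at 300 µg/mL. The two markers perform alike with pBBR1 and mRFP, but with lacZ, kanamycin can leave well under one plasmid per chromosome. Moving mRFP to an RSF1010 origin can do the same. Growth and yellow extracts offer little reassurance, because a minority of cells can supply the enzyme.

Before cloning further, she should expose wild type to each drug in her assay conditions, time the growth arrest, and plate without antibiotic, allowing ten days for survivors. She wants a quick stop with no recovery. Weak killing may explain kanamycin's failures, although that is unproven.

She should then pilot the actual lacZ construct with each marker, reversing the cassette or adding a terminator to limit read-through. Using total DNA from mid-exponential cultures of independent transformants, she should quantify the marker and chromosomal dxs by qPCR, with standard curves of 90–110% efficiency. Marker copies divided by dxs copies gives copy number, and anything below one indicates poor maintenance. The default rests on few replicates, so her own measurements should decide.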